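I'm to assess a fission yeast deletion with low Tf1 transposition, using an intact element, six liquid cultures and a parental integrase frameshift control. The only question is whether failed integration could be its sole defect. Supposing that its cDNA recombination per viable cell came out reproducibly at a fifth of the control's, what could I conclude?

My reference removes more than the activity of interest, which tends to inflate that activity's importance. HIV integrase mutants meant to lose RNA binding, for example, also lose a host partner. The Tf1 frameshift sacrifices the protein's noncatalytic help with recombination, giving about 45% of wild type where a pure integration block gives about 67%. Strains can therefore pass undeservedly.

But mine would be failing, at roughly 9% of wild type. Raising the baseline could only widen the gap, so the frameshift is sufficient for this question. I'd report that an integration block alone cannot explain the result, and that something earlier, or recombination itself, is impaired.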